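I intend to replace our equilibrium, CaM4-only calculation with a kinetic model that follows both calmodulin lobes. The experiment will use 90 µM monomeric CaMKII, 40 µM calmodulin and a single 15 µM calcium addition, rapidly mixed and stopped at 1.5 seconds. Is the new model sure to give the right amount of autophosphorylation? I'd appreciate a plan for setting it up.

It is the right model to choose, but its absolute output needs checking against measurement. What is established is a difference between models: with limiting calcium and an early readout, the equilibrium shortcut can predict on the order of 100 times more autophosphorylation. Here is how I would proceed.

First, put in the entire scheme before altering any part. Each lobe carries zero, one or two ions, so you need nine calmodulin states in solution and nine on kinase, joined by mass-action binding and release.

Second, constrain the rates with dissociation data and microscopic reversibility. Binding calcium and then kinase must give the same overall equilibrium constant as binding them in the opposite order.

Third, conserve your 15 µM calcium across everything, including kinase complexes and pairs. Holding free calcium at 15 µM would describe another experiment.

Fourth, have paired subunits phosphorylate at roughly 1 per second with CaM4, and at 0.05 to 0.1 per second with a single loaded lobe. Integrate to 1.5 seconds. If fitting proves slow, loading each lobe's ions as a pair gives a four-state kinetic model within about twofold of this one.

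Fifth, run the old calculation as you normally would. Keep it for this job only if it agrees at 1.5 seconds.

Sixth, if you want to explain a disagreement, give both models identical calcium affinities and kinase rate constants, and supply the old one with the new one's free-calcium trace. Agreement then means that constants or calcium bookkeeping were responsible. If they still differ after you also delete all partly loaded kinase complexes from the kinetic model, that points to the equilibrium assumption.

Finally, measure autophosphorylation in your mixture at 1.5 seconds and a few neighboring times, and compare the amounts with the predictions. Go ahead with the replacement, and schedule that time course as its first test.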